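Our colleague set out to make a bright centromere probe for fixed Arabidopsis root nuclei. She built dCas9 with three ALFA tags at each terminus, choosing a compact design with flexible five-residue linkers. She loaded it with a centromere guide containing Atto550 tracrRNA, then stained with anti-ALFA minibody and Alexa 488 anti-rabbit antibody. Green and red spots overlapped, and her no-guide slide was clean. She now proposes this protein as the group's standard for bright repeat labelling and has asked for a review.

She should rebuild the protein with six tags at each terminus before adopting it. Her controls support specific labelling, but the compact design gives up about half the available brightness. With minibody and secondary antibody, signal climbs nearly in step with tag number between three and twelve. Her linkers cannot compensate, because short ones have no measurable effect, and dividing tags between the ends helps only slightly. Twelve per terminus is too many, as labelling weakens and background rises.

We recommend the following procedure.

1. Arrange six ALFA tags, dCas9, six more ALFA tags and a histidine purification tag from N to C terminus. The five-residue glycine-serine linkers can stay.
2. Assemble old and new proteins with the labelled guide at matched concentrations. Bind, wash, post-fix and block as in ordinary CRISPR-FISH.
3. Add the minibody, an anti-ALFA nanobody fused to rabbit Fc, at 1:500 in 1% BSA/PBS. Incubate for one hour at 37°C in a humid chamber.
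4. Give the slides three five-minute PBS washes.
5. Add Alexa 488 anti-rabbit antibody at 1:100 for one hour at 37°C, and wash again.
6. Dehydrate, air-dry and mount with DAPI, then confirm that green foci coincide with red ones.
7. For 25 to 50 nuclei per protein, calculate (green foci − green background) / (red foci − red background). Measure background within the nucleus but away from foci.

The ratio corrects for slide variation, but a poorly binding protein can still score well, so she should also examine absolute brightness and background. The antibody dilutions are starting points to titrate against her no-guide control.

The evidence is limited to an abundant plant centromere repeat and does not establish performance on single-copy targets or in live cells. Longer linkers and totals between twelve and twenty-four remain untested, so six per terminus is not a proven optimum.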